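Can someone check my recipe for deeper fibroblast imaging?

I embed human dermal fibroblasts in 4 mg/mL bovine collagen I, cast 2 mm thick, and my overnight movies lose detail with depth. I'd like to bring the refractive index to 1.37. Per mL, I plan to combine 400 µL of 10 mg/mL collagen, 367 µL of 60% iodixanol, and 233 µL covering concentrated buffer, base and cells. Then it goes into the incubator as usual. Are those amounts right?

Approving this on the arithmetic alone would probably leave you with fibroblasts at the bottom of a well of liquid. You do get 22% iodixanol, but even 3% can stop collagen I from forming the fibrils that make it gel. The protein isn't denatured, and it can gel again once the iodixanol is dialyzed away. Your simplest fix is to change the order.

1. Replace the iodixanol in your recipe with buffer, keeping final salt at 1x. Neutralize on ice and add cells suspended in ordinary medium.
2. Cast, thinner if possible, and give it 30–60 minutes at 37°C. You want a turbid gel that doesn't run when tipped.
3. Now add isotonic medium with 22% w/v iodixanol on top. The expected index is 1.335 + 0.0016 × 22, or about 1.370.
4. Swap that medium two or three times to offset the water inside the gel. Budget around four hours for equilibration at 2 mm. Time goes with thickness squared, so 1 mm needs around one.
5. Adjust using a refractometer and your deepest slices, and film with iodixanol still in the bath.

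Before spending cells, make one plain gel, one soaked after setting, and one from your original recipe. Tip them or use a rheometer, because an index-matched gel can look clear while being solid. If only your original recipe flows, iodixanol is the likely reason. Its effect on existing fibrils isn't established, so leave the soaked gel overnight and make sure it holds. Then verify that fibroblasts survive and spread.

If you really need everything premixed, use covalent curing: 0.3% norbornene-modified collagen, 2.5% thiolated gelatin, 22% iodixanol and 0.05% LAP, all w/v, at 405 nm, trying doses near 500 mJ/cm². Measure its stiffness after equilibration, and don't count on it being fibrillar.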